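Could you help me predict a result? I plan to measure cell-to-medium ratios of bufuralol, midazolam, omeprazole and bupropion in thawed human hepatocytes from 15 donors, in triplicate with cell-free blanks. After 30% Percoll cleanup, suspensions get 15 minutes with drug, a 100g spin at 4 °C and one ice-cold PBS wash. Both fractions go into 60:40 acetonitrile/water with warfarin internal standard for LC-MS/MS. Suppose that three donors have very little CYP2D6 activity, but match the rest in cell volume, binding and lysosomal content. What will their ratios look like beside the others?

Let's start with what sets the ratio. These drugs cross membranes rapidly, so we mainly measure binding plus lysosomal trapping of the bases, and our donors match on both.

Could metabolism leave us chasing a moving ratio at 15 minutes? Exchange should settle within roughly a few minutes, after which cell and medium concentrations fall together. Because we measure both, depletion largely cancels. To halve the ratio, metabolic clearance would have to equal passive exchange, whereas for bufuralol, our CYP2D6 substrate, it is probably around an order of magnitude slower.

Now we follow the handling. Percoll is removed before dosing, chilling slows metabolism in the pellet, and acetonitrile stops it, with warfarin arriving too late to displace drug from living cells. The PBS wash, however, also draws out some permeable drug, even when cold. That can lower absolute ratios appreciably, but with matched binding, lysosomes and wash times, every donor should lose a similar fraction.

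So we expect the three donors' ratios to sit among the other twelve for all four drugs, with at most a slight upward shift for bufuralol. Their low CYP2D6 activity should show instead as more bufuralol remaining in both fractions.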